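# Choose magnesium separately for each prenyl donor

When you assay a membrane prenyltransferase or compare its donors, the customary magnesium supplement can help one reaction while suppressing another. This happens with human UBIAD1 prenylating menadione in insect-cell microsomes. With geranylgeranyl diphosphate (GGPP), menaquinone-4 (MK-4) formation falls as added MgCl₂ rises from zero to 30 mM. Product instead rises over 0.1–30 mM with farnesyl diphosphate (FPP), and over 1–30 mM with geranyl diphosphate (GPP). In these microsomes, a magnesium-rich buffer therefore lowers the MK-4 signal and shifts apparent specificity toward shorter donors.

One possible explanation is that GGPP's longer chain binds with less help from metal, though that alone would not explain suppression. Alternatively, magnesium may reduce the available GGPP by aggregating it or activating other enzymes that consume it. Microsomes can carry residual magnesium, so activity without a supplement does not show metal independence.

For MK-4 formation in these microsomes, start with no added MgCl₂, which avoids the loss. Use 5 µg protein in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, 100 nM deuterated menadione and 100 nM GGPP, for three hours at 37 °C.

Results differ between labs, so check your own preparation by titrating each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. If activity changes, try NaCl at matched ionic strength, where a similar change means the effect is not specific to magnesium. Compare donors both in a shared buffer and at their own optima, and report magnesium with every specificity claim.

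Yeast-expressed human UBIAD1, purified, desalted and given 10 µM GGPP, is also active without added metal. However, it is stimulated by Mg²⁺ as well as Na⁺, and works best at pH 7.0 and 31 °C. Purification is a possible reason, but the host, donor concentration and assay conditions also differ. Running both preparations side by side under matched conditions will settle whether the preparation is responsible. Don't assume that suppression carries over to metal-stripped enzyme, higher donor concentrations, mammalian microsomes or homologues. In each new preparation, recheck pH too, comparing 7.0 with 8.5.

The usual supplement is still right for GPP and FPP in these microsomes, and related enzymes generally need magnesium.

Decide separately for each donor and preparation. Omit magnesium where your titration shows a fall, add it where it shows a rise, and treat it as unimportant within that range where nothing changes.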